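Dear student,

A hyaluronic acid gel under a mouse's skin disappears almost on schedule even after antibodies remove nearly all circulating neutrophils. You might think those immune cells irrelevant, except that disabling oxidant production in them and their relatives preserves the gel. The few still reaching it may supply all the oxidant needed.

Cultured mast cells offer a plainer case. After electroporation, those that missed the plasmid go on releasing their granules, so a gene that boosts secretion seems feeble. A day of antibiotic selection can bring out its effect. In both settings, cells left untouched can keep the outcome looking normal.

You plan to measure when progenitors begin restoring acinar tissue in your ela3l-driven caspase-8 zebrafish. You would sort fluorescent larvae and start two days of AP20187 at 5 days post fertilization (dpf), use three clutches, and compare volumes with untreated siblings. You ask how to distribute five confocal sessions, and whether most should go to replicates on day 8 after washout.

Your calendar assumes that treatment leaves nobody behind to produce the thing you measure. But acinar tissue is still proliferating fast at 5–7 dpf, and about 6% escapes, probably because immature cells express the transgene late. These are your residual neutrophils and untransfected mast cells. They also multiply, so you would date recovery too early and overlook its delayed phase. Replicates on day 8 wouldn't warn you, since early and late ablations both reach about a quarter of control volume by then.

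You need no extra selection step, only a start after proliferation drops. Treat with 5 µM at 7–9 dpf, and book your sessions for 9, 11, 13, 15 and 17 dpf, with all three clutches and age-matched controls in each. Give EdU for the preceding 48 hours, and confirm at 11 and 13 dpf that acinar nuclei are virtually gone. Your last two sessions should then catch the recovery that appears to come from ela3l-negative progenitors.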